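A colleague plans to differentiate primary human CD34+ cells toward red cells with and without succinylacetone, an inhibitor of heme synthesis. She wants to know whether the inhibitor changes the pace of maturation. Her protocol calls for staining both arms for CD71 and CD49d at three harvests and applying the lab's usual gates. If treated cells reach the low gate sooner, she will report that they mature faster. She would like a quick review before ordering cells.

Add May-Grünwald-Giemsa slides at every harvest, and count morphological stages alongside the flow cytometry. Score both arms by the same criteria. As a precaution, lean on nuclear condensation, since cytoplasmic color depends on hemoglobin.

The concern comes from heme-deficient HUDEP-2 erythroblasts with ALAS2 R170 mutations. They carry less CD71 and CD49d than wild type, which ordinarily means a later stage, yet their slides show a smaller share of mature cells. This is not established for inhibitor-treated primary cells, so her gates need validating. She can sort both arms, grown side by side, through one narrow gate and compare nuclear size with a DNA stain. A consistent difference would mean that the gate does not match them for nuclear maturation.

Why do the readouts conflict in the mutants? Excess iron might lower both markers, or hemoglobin-poor cells might merely look young. She need not choose an explanation, because the extra work is the same under either.

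She should order the cells, add the slides, and report both measurements, tying each statement about maturation to its readout.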